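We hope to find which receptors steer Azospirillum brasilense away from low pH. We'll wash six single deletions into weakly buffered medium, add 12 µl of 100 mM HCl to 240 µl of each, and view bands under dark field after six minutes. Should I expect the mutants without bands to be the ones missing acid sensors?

Best answer: You would be judging each part by whether the whole still works without it, which undervalues any part with a stand-in. The protein Alix offers an example: a fragment holds its partner at two sites, so breaking one leaves a binding test positive. If two of your receptors overlap, both single mutants could band, and you would miss both sensors.

The bandless strains may be no better guide. In Helicobacter pylori, such a mutant can escape a local acid source as well as wild type, probably because pipetted acid lowers the pH everywhere and changes what is tested. Complementation and salt controls don't detect this. I would suspect both errors in your organism, though neither is certain.

To find out, deliver 25–100 mM HCl continuously through a microinjection needle, starting near 0.4 picolitres per minute so that background pH stays steady. Film the first thirty seconds alongside wild type and a motile, nonchemotactic control. Then test deletions in combination: overlapping sensors should show up as a loss of escape that neither single mutant has.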